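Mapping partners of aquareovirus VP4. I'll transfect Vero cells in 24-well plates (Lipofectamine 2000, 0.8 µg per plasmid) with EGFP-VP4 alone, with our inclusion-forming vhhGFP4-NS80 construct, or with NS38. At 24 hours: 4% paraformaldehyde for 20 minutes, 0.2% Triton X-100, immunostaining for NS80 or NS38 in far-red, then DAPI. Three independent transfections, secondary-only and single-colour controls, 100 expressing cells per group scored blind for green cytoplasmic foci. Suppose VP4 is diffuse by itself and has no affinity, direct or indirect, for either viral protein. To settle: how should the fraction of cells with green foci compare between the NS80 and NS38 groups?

Let's draw what is in each cell. We have VP4 joined to EGFP, and we are assuming that VP4 binds neither viral protein. If VP4 were the only possible link, both groups would stay diffusely green.

Now we draw the NS80 construct, which carries vhhGFP4. That is an anti-GFP nanobody, and it binds EGFP with roughly nanomolar affinity inside living cells. NS80 assembles into inclusions, so each inclusion becomes a dense cluster of binding sites for our tag. EGFP is captured, and VP4 comes along with it.

Could that effect be too small to score? We would need the tag to be inaccessible, or the green protein to be in such excess that its diffuse signal hid the inclusions. Neither is likely with equal plasmid amounts, and most transfected cells will receive both plasmids. NS38 has no nanobody and is not expected to form comparable inclusions alone. Our secondary-only and single-colour controls will look fine, because the colocalisation is physically real.

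So we should expect a much higher fraction of cells with green foci in the NS80 group, probably most co-expressing cells, with green overlapping the far-red inclusions. The NS38 group should stay near the VP4-alone background. That difference says nothing about VP4 binding NS80, and unfused EGFP with vhhGFP4-NS80 should reproduce it. To test the interaction, we should use NS80 without the nanobody, with unfused EGFP as the negative control, and keep the nanobody construct as a positive control for recruitment.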